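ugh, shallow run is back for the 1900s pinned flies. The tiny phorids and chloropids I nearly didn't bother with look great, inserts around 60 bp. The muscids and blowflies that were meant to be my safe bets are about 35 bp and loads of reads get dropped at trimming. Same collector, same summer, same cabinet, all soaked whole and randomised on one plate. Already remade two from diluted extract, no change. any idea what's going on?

My bet is that the big flies dried slowly. A phorid dries within hours, while a blowfly stays wet inside for days as nucleases and bacteria break up its DNA, so preservation can matter more than tissue mass. Small flies don't always do better and the drying explanation is unproven, so test it on yours. Randomisation argues against a plate effect, and your dilutions against library inhibition.

1. Slow drying would hit the thorax and abdomen hardest, and these probably dominate a whole soak. Ask for a leg, which dries faster and may retain longer fragments.
2. The larger flies may have been relaxed in a humid jar for setting or genitalia work. Look for repositioned parts and choose untouched specimens.
3. Less likely, large bodies overwhelmed the soak buffer. Scale up the volume and proteinase K if they were barely covered.

The quickest test is to extract a leg and the body separately from three or four unsoaked big flies, with ample buffer, and compare mapped insert lengths. Longer inserts from legs support slow drying, both short suggests damage throughout, and both improved points to the soak. Meanwhile, check whether the dropped reads are tiny inserts or adapter dimers, which call for less adapter.

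Carry on with the tiny flies and keep most of your spare budget for the big ones. If legs are no better, use single-stranded libraries if you aren't already, and sequence deeper. Lowering the length cutoff to 25 or 30 bp may rescue reads, provided you check for spurious mapping. I wouldn't remake any more by dilution.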